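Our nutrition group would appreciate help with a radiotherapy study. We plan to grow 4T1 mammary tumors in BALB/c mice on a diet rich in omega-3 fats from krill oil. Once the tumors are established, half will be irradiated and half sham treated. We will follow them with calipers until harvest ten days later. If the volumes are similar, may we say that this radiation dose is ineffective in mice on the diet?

Tumors of equal size can hold different amounts of living cancer. In nude mice fed fish oil, established FaDu carcinomas treated with the ACOX1 inhibitor 10,12-tricosadiynoic acid have fewer non-necrotic cancer cells in sections, with no size change detectable by caliper. It is an open question whether that carries over to irradiated 4T1 tumors. If it does, you would dismiss an active dose, so add this inexpensive check.

On day ten, weigh each irradiated and sham tumor, cut it open, drain it and weigh it once more. Fix it and stain one full section with hematoxylin and eosin. Ask a blinded reader to score cancer cell density and viable fraction, which is viable cancer area divided by total tissue area. Necrosis belongs in that total, and gaps from tearing do not.

Recut if a group difference follows the tearing. If it survives in intact sections, confirm it at several depths with pan-keratin staining for carcinoma cells.

When fluid loss, density and viable fraction are alike in both arms, draw your conclusion from volume. When they differ, report viable cancer content together with volume.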